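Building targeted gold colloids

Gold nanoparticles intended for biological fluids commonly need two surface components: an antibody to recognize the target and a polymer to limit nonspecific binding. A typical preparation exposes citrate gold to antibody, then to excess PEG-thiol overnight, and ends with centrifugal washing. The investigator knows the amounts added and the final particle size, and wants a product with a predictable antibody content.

PEG-thiol may do more than fill vacancies. It appears to dislodge previously adsorbed antibody, even from unsaturated surfaces, sometimes leaving none detectable. A sulfur-terminated linker raises retention to about half the input.

Accordingly, react the antibody overnight with orthopyridyl disulfide-PEG-succinimidyl valerate at pH 8.6, incubate it with bare gold for two hours, and only then backfill, working at 4 °C throughout. The evidence is limited and mixed, so carry unmodified antibody through in parallel, strip both washed products, and measure their protein by electrophoresis.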